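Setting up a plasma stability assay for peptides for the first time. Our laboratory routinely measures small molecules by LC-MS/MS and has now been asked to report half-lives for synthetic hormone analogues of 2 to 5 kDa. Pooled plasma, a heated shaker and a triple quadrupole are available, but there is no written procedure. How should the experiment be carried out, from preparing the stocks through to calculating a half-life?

Prepare 1 mM stocks, corrected for peptide content, in DMSO or 30% acetonitrile (avoid DMSO with methionine or cysteine, which oxidise), and freeze single-use aliquots. Use low-bind plastic throughout, because peptides adsorb.

Prewarm heparinised plasma (EDTA inhibits metalloproteases) to 37°C, adjust to pH 7.4, and spike triplicates to 1 µM, keeping solvent below 1%. Include a buffer control and a known labile peptide, such as GLP-1.

At 0, 5, 15, 30, 60, 120 and 240 minutes, quench 50 µL into 150 µL cold 1:1 acetonitrile/methanol containing 1% formic acid and internal standard. Centrifuge, dilute with water, and monitor multiply charged precursors by MRM. Check recovery first, switching to solid-phase extraction if the peptide coprecipitates.

For methionine-containing peptides, also monitor oxidised forms (+16 Da per oxygen) in every sample, since the buffer control may oxidise differently. These are uncleaved, so add their areas to the parent's when reporting protease resistance.

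Plot the natural log of the area ratio against time. Half-life is 0.693 divided by the slope's magnitude. Extend to 24 hours if over half remains.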